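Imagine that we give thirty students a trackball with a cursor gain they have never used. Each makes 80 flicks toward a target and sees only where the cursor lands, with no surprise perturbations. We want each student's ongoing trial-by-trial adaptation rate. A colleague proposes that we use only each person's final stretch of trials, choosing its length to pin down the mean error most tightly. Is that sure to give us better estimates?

Remove the opening run of shrinking errors before you fit anything. In this task, people's rates are lower early than late, probably because they are still learning the mapping. Keep everything, and students who merely started with different errors can appear to adapt differently.

But is our colleague's rule sure to work? No. It keeps rates consistent across starting errors in a simulated learner, but its advantage in people is unproven, and fatigue or drift may leave nothing steady to select.

Here is how you try it. Calculate the robust mean of the last 10 signed errors and its 95% confidence interval. Extend backward one trial at a time to trial 1, and keep the stretch with the narrowest interval. There, use robust regression to fit e[t+1] − e[t] = b0 + b1·e[t]. The rate is −b1. Remember that independent noise alone gives about one, so this number cannot prove correction.

Compare it with the rates from all trials and from the last 30. If the two late estimates agree and errors have settled, report the selected stretch. Otherwise, try collecting more trials first.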